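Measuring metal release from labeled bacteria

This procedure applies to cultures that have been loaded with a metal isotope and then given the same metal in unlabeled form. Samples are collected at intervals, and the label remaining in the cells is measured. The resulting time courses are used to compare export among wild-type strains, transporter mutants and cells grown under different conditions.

1. Establish tolerance before choosing a dose. Find the half-inhibitory concentration for growth (IC50) of every strain, since a mutant's can be under a hundredth of its parent's. Begin at roughly one tenth of it, with unlabeled metal still greatly exceeding tracer. Simply using the strongest chase is unreliable: near the IC50, metal can build up, inhibit cells and dilute the label competing for exporters.

2. Allow for label that keeps entering. The share of uptake left is (Km + L)/(Km + L + U), for uptake constant Km, tracer concentration L and chase concentration U. A substantial share means the measured rate is a net one. Include a separate chelator chase, such as 100 µM EDTA, which limits entry without supplying metal. It may offer no gain in starved cells.

3. Record total metal on both sides of each chase. Use ICP-MS, because a radioactivity counter misses even a manyfold rise in unlabeled metal. A matched culture carrying an enriched stable isotope provides total content and remaining label together.

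4. Fit C(t) = C0 × exp(−kt) to the label in the cells. Report the initial rate k × C0, together with k, the fraction retained and an unchased control. Check C0 against the measured load, because an overestimate exaggerates the rate.

5. Accept a concentration only after trying several. Slower label loss with steeply rising metal content marks overload and calls for a weaker chase. It does not establish reduced total export, because tracer flux equals total flux times the labeled share of exportable metal.

Support for this guidance is narrow, and the slowdown is clearest in zinc-replete, export-deficient cells followed by radiotracer. The roles of inhibition, dilution and surface binding remain unresolved. Use steps 3 and 5 to check each new system, particularly since strong exporters may not slow at all.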